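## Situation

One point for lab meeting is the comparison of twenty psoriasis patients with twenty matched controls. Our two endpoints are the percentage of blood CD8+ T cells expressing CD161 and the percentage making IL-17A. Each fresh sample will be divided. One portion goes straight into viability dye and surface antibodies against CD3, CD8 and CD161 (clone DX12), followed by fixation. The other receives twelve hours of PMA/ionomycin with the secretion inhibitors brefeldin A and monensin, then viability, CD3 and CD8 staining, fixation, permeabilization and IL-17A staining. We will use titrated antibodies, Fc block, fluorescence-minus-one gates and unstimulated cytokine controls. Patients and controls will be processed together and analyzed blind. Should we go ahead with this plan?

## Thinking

Two comparisons need examining here, patients against controls and one portion of blood against the other. Between the groups, inflammation could alter nonspecific antibody binding or background cytokine signal. Fc block, viability staining and unstimulated controls address those effects, while joint processing and blind analysis keep batch and gating preferences from following diagnosis.

Between the portions, stimulation brings more than cytokine production. It can alter surface markers, including CD161, and antibody bound to CD161 before culture could influence the response. Neither route reaches these endpoints. CD161 is measured on fresh cells before fixation, and the stimulated portion never meets DX12. The split does prevent assigning IL-17A to CD161-positive cells, but the stated endpoints are two separate percentages and do not require that link.

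Stimulation could still disturb the denominator. PMA is known to cause marked loss of surface CD4, whereas CD3 and CD8 generally remain distinguishable, and this panel gates on CD8 directly. IL-17A producers are usually rare among blood CD8+ T cells, but an ordinary blood draw supplies enough cells to count them, and the unstimulated portion establishes background.

The strongest remaining concern is twelve hours with strong stimulants and secretion inhibitors, which is longer than the common four to six and will cost some viability. If patient cells died more readily, the surviving population could shift. That is a risk, but nothing stated points to unequal survival, the duration is within normal practice for accumulating a weak cytokine, and the planned viability dye would expose a substantial group imbalance.

Patients might also carry different proportions of memory or mucosal-associated invariant T cells, which contribute heavily to both readouts. Such a shift would be an explanation for a real difference in the percentages, and would not make the measurement false.

None of these possibilities justifies changing the design. With reasonably high confidence that it measures both endpoints fairly, the recommendation to lab meeting is to go ahead.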